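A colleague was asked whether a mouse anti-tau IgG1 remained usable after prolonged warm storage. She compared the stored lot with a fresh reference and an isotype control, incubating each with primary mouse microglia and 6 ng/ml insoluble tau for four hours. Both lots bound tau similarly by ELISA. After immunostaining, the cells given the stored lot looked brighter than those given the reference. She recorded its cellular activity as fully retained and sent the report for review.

The report should be held, because extra staining may indicate lost activity. Cellular tau is the amount taken up minus the amount degraded. Under these conditions, an intact IgG1 can drive enough clearance to leave about half the isotype signal. An antibody unable to engage Fcγ receptors can leave about double, apparently because its complexes get inside and persist. Fc damage could therefore brighten cells while leaving the ELISA unchanged.

She should titrate both lots from 0.01 to 10 µg/ml in three cell preparations, detecting tau with a non-mouse antibody against a distant epitope. For each dose and preparation, she should divide above-background spot area per viable cell by the isotype value and subtract that ratio from one. The stored lot should match the reference in this net lowering.

The expected pattern has been characterised for few antibodies, so she should also add anti-CD16/CD32 to parallel wells 1.5 hours early, titrating up to about 3 µg/ml. If blockade raises tau with the reference but barely affects the stored lot, impaired Fc function is a likely explanation.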